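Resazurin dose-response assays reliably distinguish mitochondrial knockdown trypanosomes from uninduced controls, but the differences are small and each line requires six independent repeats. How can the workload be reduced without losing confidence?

Try replacing full curves with two or three informative doses, and cut repeats only once the variance allows it.

1. Use your existing curves to choose doses where induced and uninduced cells differ most, usually between their EC50s. Keep drug-free wells for each condition and medium blanks.
2. Pair both conditions on one plate in duplicate, and analyze the paired differences with each independent induction as one replicate.
3. Reduce variation with single-use drug aliquots, fixed induction times and carefully counted log-phase cells.
4. Reanalyze your old data using only those doses and three or four repeats, then confirm the design on a fresh run.

If it holds, screen with three repeats and reserve six fresh full curves for key or borderline lines. Otherwise, keep six and save effort by fitting several lines on each plate.

If you're probing bloodstream FoF1-ATPase defects with oligomycin, first pilot carboxyatractyloside, which blocks the enzyme's ATP supply. Its shifts can be much larger, needing fewer repeats, but price the millimolar doses.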